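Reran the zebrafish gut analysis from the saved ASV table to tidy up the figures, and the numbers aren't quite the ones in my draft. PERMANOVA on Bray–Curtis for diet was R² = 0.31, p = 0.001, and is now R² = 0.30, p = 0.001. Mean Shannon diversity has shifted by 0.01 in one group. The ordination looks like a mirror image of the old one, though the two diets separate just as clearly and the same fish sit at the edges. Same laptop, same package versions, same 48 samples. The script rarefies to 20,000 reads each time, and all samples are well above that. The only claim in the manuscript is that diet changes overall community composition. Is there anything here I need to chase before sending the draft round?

No, there's nothing to chase, and your claim stands. Rarefying draws a different random set of 20,000 reads from each sample on every run unless the seed is fixed, and shifts of 0.01 in R² and mean Shannon diversity are the sort of variation that produces.

The mirror image is harmless too. The direction of an ordination axis is arbitrary, so it can flip without changing the distances between fish. The p-value has stayed put because 0.001 is the smallest possible with the usual 999 permutations, meaning that no shuffle of the diet labels matched the real separation in either run.

A few minutes of tidying will keep the numbers from moving again:

- Fix the seed just before rarefying, with set.seed(123) in R, or rngseed = 123 if you use phyloseq's rarefy_even_depth. Set it before the PERMANOVA too, and before the ordination if that is NMDS. Any number will do, and there's no need to hunt for one that recovers 0.31.
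- Save the rarefied table and generate every figure and statistic from that copy.
- Run the script once from a fresh session and update the text, tables and legends together, including any percentages of variance on the axes.
- If you prefer the old orientation, multiply the scores on the flipped axis by -1, along with any arrows or taxon scores plotted on it.
- State the rarefaction depth, seed and number of permutations in the methods.

Should a reviewer later object to a single random draw, you can average Bray-Curtis distances over 100 rarefactions with avgdist in vegan, but your two runs already agree well. Put in the final numbers and send the draft round.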